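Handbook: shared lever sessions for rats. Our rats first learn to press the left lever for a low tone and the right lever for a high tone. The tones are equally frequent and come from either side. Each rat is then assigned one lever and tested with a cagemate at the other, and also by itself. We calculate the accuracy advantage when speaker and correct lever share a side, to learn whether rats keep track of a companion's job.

1. Tabulate each rat's pressing rate by tone and condition before subtracting accuracies. A rat that always presses scores 50% wherever the sound originates, so its zero advantage means nothing.
2. If pressing is indiscriminate, reward both correct presses and correct waiting, using centred tones. Two-lever training never taught waiting.
3. Repeat both conditions once pressing is selective, because an advantage in lone rats would show that no companion is needed.
4. Compare solo scores before and after training, since published findings are sparse and mixed.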